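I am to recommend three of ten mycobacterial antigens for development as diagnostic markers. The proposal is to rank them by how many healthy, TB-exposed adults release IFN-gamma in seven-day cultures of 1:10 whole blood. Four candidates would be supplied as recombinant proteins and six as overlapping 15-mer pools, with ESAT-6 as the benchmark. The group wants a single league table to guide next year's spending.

Four proteins and six pools would share one table, in an assay where format can decide the result. ESAT-6 and CFP-10 pools that work overnight give almost no IFN-gamma in most donors after seven days in diluted blood, whereas the proteins give much more. Whether our other candidates behave that way is unsettled, but I could end up funding antigens merely for being proteins.

I will begin by requesting all ten as protein, for use at 5 µg/mL in 1 mL cultures. An irrelevant protein, made the same way with comparable endotoxin, will help expose nonspecific signal, and unexposed donors will set the thresholds.

The gap varies between laboratories, so I will first test ESAT-6 in both forms, beside that control, in a few known responders and unexposed donors, confirming the pool overnight. Signal in the negative controls must be resolved before ranking.

Candidates available only as peptides will go into overnight PBMC ELISpot at 3 µg/mL per peptide. I will rank each format separately and drop nothing solely for a negative day-7 peptide result.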